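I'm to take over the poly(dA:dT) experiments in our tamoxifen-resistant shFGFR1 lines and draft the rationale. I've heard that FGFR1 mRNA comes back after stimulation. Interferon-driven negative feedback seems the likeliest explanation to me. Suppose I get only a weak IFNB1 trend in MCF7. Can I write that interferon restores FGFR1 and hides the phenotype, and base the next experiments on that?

No, I can't. What I can state is that 24 hours of transfected poly(dA:dT) restores the silenced transcript fully in resistant MCF7 and partly in resistant T47D, leaving control levels unchanged. Feedback is one candidate, and interference with silencing by the transfection complex is another. Neither is established, and nor is protein recovery that masks IFNB1.

I'll measure FGFR1 in mock and stimulated harvest RNA from both hairpin groups. If the gap narrows, I'll run a protein time course, include delivery reagent alone, and describe the weak trend as inconclusive.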